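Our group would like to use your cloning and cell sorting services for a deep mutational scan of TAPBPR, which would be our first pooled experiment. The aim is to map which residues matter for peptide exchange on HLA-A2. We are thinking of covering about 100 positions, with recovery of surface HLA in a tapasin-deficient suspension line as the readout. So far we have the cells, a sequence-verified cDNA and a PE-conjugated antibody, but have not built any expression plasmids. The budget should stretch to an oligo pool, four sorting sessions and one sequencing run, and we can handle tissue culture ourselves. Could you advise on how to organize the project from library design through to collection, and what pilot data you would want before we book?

Since your aim is peptide exchange, we'd build the library with the TAPBPR luminal domain fused to the HLA-G transmembrane domain. Native TAPBPR stays largely inside the cell, where even editing-defective variants can restore surface A2, probably by chaperoning nascent molecules, so important residues could look dispensable. The fusion reaches the surface, and its rescue depends on engaging folded MHC-I, as editing does. That is still a proxy, so reserve some budget to test hits directly for peptide exchange.

We'd run a small pilot before ordering the oligo pool, because the screen depends on separating active from inactive TAPBPR at one variant per cell. We'd build wild type and TN6, a mutant defective in binding folded MHC-I, in both native and fusion formats with an extracellular tag, plus an early stop control. A linked fluorescent reporter lets you gate on cells carrying stops too. Please compare these with empty vector and tapasin at 24 and 48 hours, measure total and surface TAPBPR, and confirm that your PE antibody is A2-specific, as BB7.2 is. Expect native TN6 to rescue and the TN6 fusion to stay near empty vector. Your line may differ, and if the TN6 fusion rescues, don't read the signal as editing.

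Dilute the plasmid roughly 1:100 to 1:1,500 in carrier DNA until about 10% or fewer cells express it, since multiple plasmids let good variants carry bad ones. Before booking, we'd want flow files from three transfections under those conditions, ideally showing at least threefold separation between the wild-type and TN6 fusions. If dilution loses the signal, low-multiplicity lentivirus with selection is the better route.

For the library, 100 positions gives 1,900 substitutions. Choose them from the TAPBPR structures with MHC-I, covering the interface and editing loop, with a few buried and distant surface positions for comparison. Add synonymous and early stop controls, and group mutations into tiles that fit your sequencing reads. We'd aim for at least 100 transformants per variant and check a dozen or so clones.

Use the first sorting session for a mock mixture of the wild-type and TN6 fusions, measuring enrichment by qPCR. Use the next two for independent library replicates, and keep the fourth in reserve. We'd gate on live, single, expressing cells and collect the top and bottom 20% for A2, aiming for 500,000 each. At 5% expressing, that means running at least 50 million cells, so bring twice that, filtered and cold.

Freeze unsorted samples alongside the sorted pellets, and sequence everything together with the plasmid pool at about two million reads per sample. Finally, retest 10 to 20 hits individually, including fluorescent peptide loading by surface-targeted TAPBPR or purified ectodomains.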